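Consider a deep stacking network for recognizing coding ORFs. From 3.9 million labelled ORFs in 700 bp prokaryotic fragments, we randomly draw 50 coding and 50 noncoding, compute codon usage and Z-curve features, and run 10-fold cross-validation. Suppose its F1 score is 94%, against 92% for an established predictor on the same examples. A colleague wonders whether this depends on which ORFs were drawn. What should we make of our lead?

In 10-fold cross-validation, we train on 90 ORFs and test on the other ten, rotating until each has been tested once. Our score therefore rests on just 100 predictions, however large the original pool. With balanced classes and fairly balanced errors, F1 is close to accuracy, so 94% against 92% means about six mistakes against eight.

Sampling uncertainty on either score is roughly five percentage points each way at 95% confidence. Testing both predictors on the same examples helps, but even if we corrected two of our rival's errors and made no new ones, an exact paired test would give a two-sided p of 0.5. Reshuffling the folds would only reuse the same ORFs.

Our colleague is right, then: another draw could easily erase or reverse the lead, and we cannot yet claim a better predictor. We should compare both on tens of thousands of held-out ORFs, keeping related sequences out of training, and report a confidence interval for the paired difference. At that size, a real two-point advantage would be clear.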